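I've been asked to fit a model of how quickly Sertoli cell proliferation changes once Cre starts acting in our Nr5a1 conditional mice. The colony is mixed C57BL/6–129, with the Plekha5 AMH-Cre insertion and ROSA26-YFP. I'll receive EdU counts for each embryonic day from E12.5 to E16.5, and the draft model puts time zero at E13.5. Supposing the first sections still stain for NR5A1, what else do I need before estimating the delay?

I should date Cre activity from YFP before fixing time zero. In this stock, virtually every Sertoli cell is labeled by E12.5, sooner than expected, while NR5A1 remains until it becomes undetectable at E13.5. Protein staining could therefore make me underestimate the delay. Labs get different results, so I'll compare labeled Sertoli fractions in our own E12.5 and E14.5 Cre-positive reporter testes with wild-type Nr5a1. Should E12.5 be labeled, I'll try younger embryos, looking for a negative stage. Protein loss gets its own date from NR5A1/YFP co-staining, and the fitting waits for both.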